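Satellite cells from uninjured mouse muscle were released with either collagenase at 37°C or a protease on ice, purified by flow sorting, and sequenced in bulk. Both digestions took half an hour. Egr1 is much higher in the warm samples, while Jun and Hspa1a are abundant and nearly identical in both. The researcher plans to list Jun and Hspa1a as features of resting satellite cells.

**1. Does the agreement between protocols justify that plan?**

No. Chilled cells transcribe less, but they can still induce heat shock genes and mount a response specific to cold. Anything induced by both digestions cancels in the comparison, so the origin of Jun and Hspa1a is unresolved. Evidence on cold digestion is narrow, and the size of the effect in muscle has to be measured.

**2. What experiment would reveal when these transcripts were made?**

Put 10 mM 4-thiouridine in the buffers for the 30-minute digestion, shielded from light, to mark new RNA. This high dose suits only brief exposure. Replicate both protocols, and include unlabeled digestions to measure background, lowering the dose if labeling shifts expression. Where feasible, label intact mice equally long and homogenize their muscle immediately.

Treat extracted RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate at 50°C for 15 minutes. Quench with DTT and sequence. Incorporated label now reads as T-to-C changes.

**3. How should the reads be interpreted?**

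Count changes with base quality of 20 or more. Exclude positions with fewer than ten reads or over 25% mismatches, since variants imitate label. Divide each gene's conversions by its total sequenced reference T bases, and flag rates at least five standard deviations above the mean across genes.

Strong labeling during digestion, without it in either control, points to induction by the procedure. Strong labeling in intact muscle as well may mean rapid normal turnover. Interpret that control cautiously, because injection can cause stress and satellite cells supply little of whole muscle's RNA.

Weak labeling does not prove that a transcript was already there. Incorporation is incomplete, and the assay misses earlier stress, degradation, and selective cell loss.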